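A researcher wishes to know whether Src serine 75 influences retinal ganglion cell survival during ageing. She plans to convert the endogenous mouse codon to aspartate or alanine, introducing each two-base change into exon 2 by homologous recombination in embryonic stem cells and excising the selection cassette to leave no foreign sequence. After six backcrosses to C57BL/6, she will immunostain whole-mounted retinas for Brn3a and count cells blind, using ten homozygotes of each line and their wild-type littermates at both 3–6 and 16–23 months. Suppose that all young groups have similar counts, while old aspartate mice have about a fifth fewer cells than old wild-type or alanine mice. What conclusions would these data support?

I first wonder whether Brn3a counting, mostly established in young adult rodents, carries over to old mutants. It relies on living ganglion cells keeping the marker, and stressed cells can lose it before dying. Age alone cannot explain the gap, because the controls are equally old. A fifth of the cells would have to stay alive but unstained only in old aspartate mice. With normal young counts and a slow process, I think real loss is likelier, and RBPMS staining or optic nerve axon counts would confirm it.

I also consider the stem cell DNA still linked to Src after six backcrosses. The alanine line should carry broadly similar flanking sequence and shows no deficit, so a passenger variant is unlikely.

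I would conclude that aspartate at position 75 promotes age-dependent ganglion cell loss, about 20% here, without evidently altering the number that develop. The alanine result suggests that phosphorylation at this site is unnecessary for normal survival, and gives no evidence that preventing it is protective. The data fit the idea that sustained phosphorylation is harmful, although aspartate only approximates phosphoserine, so they do not establish that phosphorylation drives loss in normal ageing.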